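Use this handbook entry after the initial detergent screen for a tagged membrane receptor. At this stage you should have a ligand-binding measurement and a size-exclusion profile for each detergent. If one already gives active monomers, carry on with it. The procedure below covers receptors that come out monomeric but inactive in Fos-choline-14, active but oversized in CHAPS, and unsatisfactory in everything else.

1. Prepare 50 mM HEPES (pH 7.4) with 500 mM NaCl. Include 1 µM ligand and cholesteryl hemisuccinate at a tenth of the detergent weight to stabilize the receptor.
2. Solubilize membranes (2 mg/mL protein) in **0.25% Fos-choline-14 plus 0.1% CHAPS** (w/v), with 1 mM PMSF, for five minutes at room temperature. The first detergent supplies micelles, letting the second preserve binding at a fifth of its critical micelle concentration.
3. Spin for 45 minutes at 100,000 × g to remove insoluble material.
4. Perform affinity and sizing runs in **0.1% of each**. Above all, never let Fos-choline-14 fall below CHAPS by weight. Shifting toward CHAPS looks protective, but it brings back oligomers.
5. Assay the monomer peak and confirm particle size by negative-stain microscopy, because oligomers bind ligand too.
6. Adjust only CHAPS, keeping the least that sustains monomer binding. This check matters because the recipe comes from melatonin receptor MT1 alone and may not transfer unchanged.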